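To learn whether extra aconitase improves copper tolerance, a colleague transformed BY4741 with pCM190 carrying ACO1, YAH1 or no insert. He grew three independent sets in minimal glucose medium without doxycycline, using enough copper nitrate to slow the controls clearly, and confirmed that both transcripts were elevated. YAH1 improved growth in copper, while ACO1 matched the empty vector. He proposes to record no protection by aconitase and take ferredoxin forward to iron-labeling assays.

Check the host strain before accepting the negative. Protection by extra ferredoxin can be invisible when Hap1 works, as in W303 or HAP1-complemented cells, and can be lost or reversed when antioxidant enzymes are missing. Those cases call for another host or, in a robust strain, weakened alleles. He used plain BY4741, which already has the mild Hap1 defect and retains its antioxidant defenses, so neither concern applies. His reading stands. He should record that extra aconitase did not protect under these conditions and proceed with labeling ferredoxin.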